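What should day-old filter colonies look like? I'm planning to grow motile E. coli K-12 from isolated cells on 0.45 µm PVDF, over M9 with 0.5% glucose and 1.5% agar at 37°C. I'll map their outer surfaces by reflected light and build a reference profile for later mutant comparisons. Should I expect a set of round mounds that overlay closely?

Best answer. People often warn that oxygen-starved interiors leave fluorescent proteins dark, but your reflected-light measurement doesn't depend on fluorescence.

The detail I'd focus on is the stacking. Your expectation comes from growth on one surface, and you are covering that surface with another. Whatever hold the original had on its occupants may then be lost, allowing them to stray as they multiply.

On PVDF, K-12 remains able to move, possibly through a thin wet layer. Expect asymmetric colonies that vary noticeably by 24 hours. Their average would make a blurry reference, against which mildly altered mutants could pass as normal.

Even 1.5% agar won't stop flagella from working on top of a membrane. To get the repeatable, axially symmetric mounds you want, knock out the flagellin gene, fliC. You don't have to remove phase-variable adhesins such as Ag43 or type 1 fimbriae as well. Check that height profiles match in different directions, overlay independent replicates, and then use that ΔfliC strain both for your reference and as the parent of every mutant.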